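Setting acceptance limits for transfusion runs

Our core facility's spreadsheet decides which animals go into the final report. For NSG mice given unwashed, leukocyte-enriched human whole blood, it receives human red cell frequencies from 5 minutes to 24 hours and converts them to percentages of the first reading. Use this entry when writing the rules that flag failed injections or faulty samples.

1. Allow readings above 100%, especially at 2–4 hours. Human cells are partly sequestered before the first bleed and apparently return, so a ceiling would reject good animals.
2. Do not require an early dip, because it precedes the baseline.
3. Co-inject about 20 µl of washed fluorescent mouse red cells, and flag instability in this tracer, which should stay level.
4. Report each human-to-tracer ratio divided by the injected ratio, since this exposes early loss.
5. Pilot your own preparation before adding limits, because rebound height is variable and poorly established.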